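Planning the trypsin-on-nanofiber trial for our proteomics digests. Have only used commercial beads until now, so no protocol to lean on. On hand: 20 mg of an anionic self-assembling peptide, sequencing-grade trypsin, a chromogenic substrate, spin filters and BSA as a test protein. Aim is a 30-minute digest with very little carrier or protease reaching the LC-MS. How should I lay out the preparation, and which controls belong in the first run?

I'd assemble the fibers first and attach trypsin covalently, because adsorbed enzyme tends to leak. Assemble 2 mg of peptide at about 5 mg/mL, dilute to 1 mg/mL in 50 mM MES at pH 6, and activate for 15 minutes with 5 mM EDC and 10 mM sulfo-NHS. Wash quickly on a 100 kDa filter, then add 50 µg trypsin in cold HEPES at pH 7.5 for two hours, with 1 mM benzamidine to limit autolysis. Quench with Tris, then wash with 0.5 M NaCl and digestion buffer until the washes show no activity.

Check your materials first. Sequencing-grade trypsin is usually methylated, leaving few amines for coupling, so you may need unmodified enzyme. Lysine or arginine in the carrier also invites cleavage. With methylated trypsin, try adsorption in low salt instead.

Digest 10 µg of reduced, alkylated BSA in 50 mM ammonium bicarbonate at 37 °C for 30 minutes, using fibers with chromogenic activity equivalent to 1 µg trypsin. Collect the peptides through a rinsed 10 kDa filter.

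Include activity-matched free trypsin, your usual beads, bare fibers with predigested BSA to measure losses, and loaded fibers without BSA to reveal shedding. Compare coverage, missed cleavages and background peaks. Carrier monomers pass through the filter, so if they dominate that blank, crosslink the fibers or stay with beads.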